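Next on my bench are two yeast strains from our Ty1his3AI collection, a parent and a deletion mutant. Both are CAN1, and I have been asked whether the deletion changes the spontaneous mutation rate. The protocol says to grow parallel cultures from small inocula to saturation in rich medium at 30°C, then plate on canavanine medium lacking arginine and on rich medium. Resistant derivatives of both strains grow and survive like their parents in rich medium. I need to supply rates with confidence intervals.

A mutant count reflects past events in the standard way only if marked cells keep pace with unmarked ones. That cannot be assumed when His+ cells are used to score Ty1 movement. Their share dwindles during regrowth, and early stationary cultures can yield apparent rates some sixfold lower than growing ones. For that readout, I would match doublings, stop in mid-exponential phase and plate directly.

Here, though, I am scoring canavanine resistance, and the resistant cells grow and survive normally. The reporter happens to be in the strains, but I am not selecting for it. I have no reason to change the protocol.

I will grow the parallel cultures to saturation, plate them on canavanine, and determine viable totals from dilutions on rich medium. Then I will fit the Luria–Delbrück distribution by maximum likelihood to estimate m, the mutations per culture, accounting for the fraction plated. Dividing m and its confidence limits by the final cell number gives the rate and interval for each strain.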